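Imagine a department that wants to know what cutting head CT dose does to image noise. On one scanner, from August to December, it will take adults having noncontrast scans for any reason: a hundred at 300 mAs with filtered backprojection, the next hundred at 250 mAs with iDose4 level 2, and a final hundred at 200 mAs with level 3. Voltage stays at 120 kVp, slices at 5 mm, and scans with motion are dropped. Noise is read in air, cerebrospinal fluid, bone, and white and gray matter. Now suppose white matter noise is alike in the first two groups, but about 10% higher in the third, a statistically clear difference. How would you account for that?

Let's begin with what the number measures. The standard deviation in a white matter region mostly reflects how many photons reached the detector and how much the reconstruction smoothed their fluctuations. Photon noise goes as one over the square root of mAs, so without iterative reconstruction we'd expect about 10% more noise at 250 mAs and 22% more at 200. We see roughly zero and 10%. That implies iDose removed about 9% in the second group and 10% in the third. We might have hoped for several points more from level 3, but one level's step would not normally cancel the 12% penalty of going from 250 to 200 mAs.

Could the third group simply have larger heads? Taking tissue attenuation as roughly 0.2 per centimetre, we need about one extra centimetre of average diameter for 10% more noise. Individual adults differ by that much, but averages of a hundred should differ by only a millimetre or two, worth perhaps 1–2%. Even a moderate change in the sex balance wouldn't supply a centimetre.

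Because the groups ran in sequence, we should also consider scanner drift. Output would need to fall by about 17% to produce the whole rise, which routine quality checks should catch.

We can test our reading against the other regions. If the protocols were really equally noisy and the white matter difference came from patchier tissue, cerebrospinal fluid and air should stay level. A photon shortage should raise noise in fluid and gray matter too, and probably in air. Bone helps less, because its own structure dominates the variation.

So we'd attribute the rise mainly to the lower dose being only partly compensated. Level 2 offset a 17% dose cut, while level 3 did not fully offset a 33% cut. Matching the original noise would take a higher iDose level or roughly 240 mAs at level 3, although 10% more noise may well be diagnostically acceptable.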